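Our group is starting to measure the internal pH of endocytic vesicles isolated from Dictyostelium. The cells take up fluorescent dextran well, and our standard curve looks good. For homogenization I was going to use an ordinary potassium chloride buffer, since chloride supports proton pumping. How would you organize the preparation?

Your signal comes from dye in compartments that the living cell acidified, and they must hold that acid through a cold preparation without pumping. Chloride can help in pumping-rate assays, but during isolation, monovalent ions much over 25 mM can cause aggregation and alkalinization that ATP may fail to reverse.

Build the buffer on 210 mM sucrose instead, and maintain that throughout. Include 20 mM HEPES free acid, 6 mM NaCl, 6 mM K₂SO₄, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, titrated with Tris to pH 7.3.

Break chilled cells with two passes through a 5 µm filter. Working at 4 °C, remove debris at 1,000×g for five minutes, followed by ten minutes each at 2,000×g and 4,000×g. Harvest at 20,000×g for ten minutes. Measure without delay in buffer supplemented with 1 mM ATP and 10 mg/ml albumin, using 2 µM nigericin as your collapsed control.

Reports of this salt sensitivity are inconsistent, so compare acidity and aggregation at several osmotically matched salt levels in your own strain.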